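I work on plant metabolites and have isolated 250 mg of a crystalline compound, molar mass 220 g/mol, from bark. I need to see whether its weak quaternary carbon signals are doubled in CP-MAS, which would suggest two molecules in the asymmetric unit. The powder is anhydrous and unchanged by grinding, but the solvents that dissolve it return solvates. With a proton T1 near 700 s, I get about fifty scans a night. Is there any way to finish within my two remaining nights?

Try ball-milling part of it with a dry paramagnetic salt. Combining two ordinary nights improves signal-to-noise by only about 40%, whereas reaching a T1 near one second would improve it about twenty-fivefold. Such a drop is possible without dissolving anything or changing the polymorph, probably because proton spin diffusion carries the copper's effect into the crystals.

Take a powder pattern first. Combine 100 mg with 1.0 mg of anhydrous CuCl2, which is 1.6 mol%, and save the remainder. Mill for 30 minutes at 30 Hz, then look for new reflections or an amorphous background. If either appears, retry more gently on fresh powder.

Run saturation recovery from 0.01 to 30 s, with some much longer points. If relaxation stays sluggish, add milling time or copper and recheck the solid. Otherwise, scan overnight with a delay of 1.3 × T1.

Support for these conditions comes from a single, different material, and some plant metabolites bind or reduce copper. Compare the strong peaks' positions and widths with your untreated spectrum before trusting any doubling.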